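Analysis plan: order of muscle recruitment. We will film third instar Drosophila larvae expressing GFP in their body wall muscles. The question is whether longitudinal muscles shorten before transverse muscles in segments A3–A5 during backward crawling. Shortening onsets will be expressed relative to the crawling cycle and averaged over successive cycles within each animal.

Recordings will come from larvae with one filament of dental floss tied around the thorax. Our averages require successive cycles, and undisturbed larvae go backward less than 1% of the time, seldom for more than two waves. Tied larvae produce runs, reported to be 3–10 waves long.

We do not know what proportion of this line will respond. About ten larvae will therefore be filmed for 2 min each before tying, with the floss indenting but not cutting the cuticle, and after release. Acceptance requires bouts of three or more backward waves and normal crawling afterwards. Failing that, we will vary tension and placement on fresh animals, then try repeated head touches.

For the main recordings, larvae will settle for 30 s in an inverted dish coated with 0.8% agarose before 1–2 min of filming at 30 frames per second. Each muscle's onset delay will be divided by that cycle's period.

Since spontaneous bouts might differ, we will report recruitment order for induced backward crawling, together with the fraction of larvae responding.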